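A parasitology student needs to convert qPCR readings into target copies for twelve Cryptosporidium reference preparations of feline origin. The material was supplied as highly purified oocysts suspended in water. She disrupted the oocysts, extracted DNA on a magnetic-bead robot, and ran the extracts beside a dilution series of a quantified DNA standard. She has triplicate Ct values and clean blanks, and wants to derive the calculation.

Begin with N starting copies and an amplification efficiency E. After c cycles, there are N × (1 + E)^c copies. The signal crosses threshold at a fixed amount T, so Ct = (log T − log N) / log(1 + E). This is a straight line, Ct = b + m × log10(N).

Reading unknowns from that line assumes that they amplify like the standards. Direct extracts of cat feces often break this assumption because inhibitors accompany the DNA. A delay of d cycles then understates copies by about 2^d. For such material, it is worth testing a 2:1 chloroform:methanol wash before lysis and extracting the dried solids.

These oocysts, however, arrived purified and in water. There is no fecal matrix for a wash to remove, so the ordinary calculation applies.

Fit b and m to the standards, average each triplicate, and calculate N = 10^((Ct − b)/m). Confirm that the unknowns lie within the standard range. Multiply N by the elution volume divided by the template volume to obtain copies recovered per preparation.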